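In mice given vesicular stomatitis virus (VSV) encoding a tumor self-antigen, the anti-tumor CD8 response can grow between days 10 and 30 after the last dose, when antiviral kinetics predict contraction. At about one-third of the full dose, as in a three-vector pool, a response can sit at background on day 10 yet be detectable on day 30. An early screen can therefore discard an immunogenic antigen, so make your decision around day 30.

The early negative occurs because the response takes weeks to develop and the reduced dose initially leaves it below detection. Why it develops slowly is unknown.

Expect a pool given with checkpoint blockade also to read negative early and positive late. That is not a like-for-like comparison, because blockade dose, treatment schedule and tumor burden also differ, and responses to other tumor antigens could contribute.

1. Assign harvest dates in advance, with the deciding harvest about 30 days after the last dose. Start treatment early enough for controls to reach it, and record deaths, because sampling only survivors can inflate responses.
2. Compare candidates at equal dose per vector, such as 3 × 10^6 pfu each in a pool of three.
3. Include an irrelevant-antigen vector matched for total dose and checkpoint treatment. If you use blockade, add a blockade-only group.
4. Run a 48-hour IFNγ ELISPOT on purified CD8 cells against tumor cells. Include unstimulated wells for background, and unrelated tumor cells and candidate peptides for specificity.
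5. Calculate net spots per million as (stimulated spots − unstimulated spots) × 10^6 / CD8 cells plated. Keep candidates that exceed time-matched vector controls.
6. Retest pooled negatives individually at the full dose of 10^7 pfu.
7. Test tumor control separately, because an immunogenic antigen does not necessarily improve survival over blockade alone.

The delayed rise is known for one antigen, Lcn2, delivered by VSV-IFNβ to C57BL/6 mice and assayed against liver tumor cells. Day 30 is not necessarily the peak. A day 10 ELISPOT still detects an anti-tumor response when this vector is given alone at full dose.

Before relying on this timing with another vector or tumor model, compare peptide and tumor-cell responses on days 10 and 30, giving a candidate alone at its pooled dose beside a matched irrelevant vector. An early harvest suffices for that candidate if its tumor-cell response already clearly exceeds that control on day 10.

By default, harvest around day 30, and retest negatives individually at full dose before dropping them.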